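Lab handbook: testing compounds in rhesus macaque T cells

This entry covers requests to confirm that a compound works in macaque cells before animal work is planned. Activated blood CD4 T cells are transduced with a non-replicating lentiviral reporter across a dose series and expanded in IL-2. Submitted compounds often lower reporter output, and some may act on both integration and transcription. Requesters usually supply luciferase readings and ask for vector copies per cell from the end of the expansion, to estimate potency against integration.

Measure potency around day 3, and check again around day 7.

1. Use nested Alu-LTR qPCR validated for macaque DNA, normalized to a single-copy gene, because early samples contain unintegrated vector.
2. Fit day 3 copies relative to vehicle. Expressing cells appear to be outgrown later while silent proviruses persist, which can erase or reverse apparent inhibition.
3. Divide day 7 copies by day 3 copies at each dose. A ratio increasing with dose means that late counts understate inhibition. Always check, since the evidence comes from a few human donors and may not transfer.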